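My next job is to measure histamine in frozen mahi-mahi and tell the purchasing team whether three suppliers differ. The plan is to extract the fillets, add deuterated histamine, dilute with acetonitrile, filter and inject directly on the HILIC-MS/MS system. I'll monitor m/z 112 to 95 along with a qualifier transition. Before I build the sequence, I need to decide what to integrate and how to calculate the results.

I should integrate the single histamine peak at the standard's retention time and divide its area by that of the deuterated internal standard.

Is there any reason to collect area from elsewhere in the run? There would be if I were labelling with 1-pyrenesulfonyl chloride and separating on C18 in acetonitrile and water. That procedure gives three widely separated histamine peaks with the same doubly labelled mass, and I would locate them all and begin with their sum. But my preparation contains no derivatization step. The ion at m/z 112 is protonated histamine itself, and none of those labelled products can form.

That leaves the normal checks. I'll run a blank and a standard, confirm retention time and qualifier ratio in the extracts, and include a spiked fillet to check recovery. A signal at another retention time doesn't belong in my histamine result.

I'll plot area ratio against standard concentration, read off each extract, and convert to mg/kg using the dilution, extract volume and fillet mass. One integration window is what goes in the method.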